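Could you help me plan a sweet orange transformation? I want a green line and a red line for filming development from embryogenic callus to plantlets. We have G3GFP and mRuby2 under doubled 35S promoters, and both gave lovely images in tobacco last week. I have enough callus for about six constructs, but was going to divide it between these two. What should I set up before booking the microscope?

Use your spare capacity for more reporters, since tobacco cannot tell you what will remain visible in embryos. In cotton, G3GFP starts bright in callus and pales on embryo formation, while sfGFP and Clover persist under identical control. mRuby2 becomes barely visible. Those qualitative patterns come from one cultivar, and G3GFP works in some crops, so orange needs its own test.

1. Add sfGFP, Clover, tdTomato and an empty vector, keeping your backbone and promoter.
2. Recover several independent lines of each.
3. Record callus, embryos at equivalent stages and young organs, using constant settings within each color.
4. Subtract empty-vector background. Express the greens relative to sfGFP, and mRuby2 relative to tdTomato.
5. Replace any variant whose ratio consistently collapses after differentiation. Doubled 35S can remain strong in four-month cotton somatic embryos, so turn to the promoter or tissue when the reference also fades.
6. Examine dim lines by PCR and western blot before discarding them.

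Book the long filming sessions once you have a pair that stays visible in differentiated tissue.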